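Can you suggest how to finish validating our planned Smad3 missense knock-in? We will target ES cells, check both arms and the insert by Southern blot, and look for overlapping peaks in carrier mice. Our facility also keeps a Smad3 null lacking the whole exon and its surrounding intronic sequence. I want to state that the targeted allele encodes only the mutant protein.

Cross your final line to that null. Your present checks would miss a large tandem duplication that keeps a normal copy next to the mutant one, because the blots are local and carriers show both peaks anyway. Identify pups with both alleles by their specific markers. Sequence across the mutation with primers that amplify normal and mutant alike but sit within the null's deletion. If only mutant sequence appears, make your statement. If normal sequence remains, confirm it on fresh DNA and switch to another clone.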